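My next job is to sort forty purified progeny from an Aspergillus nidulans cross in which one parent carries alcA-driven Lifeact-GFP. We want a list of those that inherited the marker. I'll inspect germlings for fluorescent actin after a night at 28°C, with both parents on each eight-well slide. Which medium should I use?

Autofluorescence needn't trouble me, since the unmarked parent will show the background.

I am, however, watching live actin through something that binds it, and a bound probe can distort the behaviour on display. Glycerol lets alcA make enough Lifeact to slow cables about sixfold. Anyone measuring rates needs the lower expression given by 2% threonine plus 0.01% glucose.

For that distortion to mislead me, my answer would have to depend on cable behaviour. I'm only scoring inheritance. A sluggish, overlong green cable still marks a carrier, and stabilizing actin cannot change which progeny received the gene.

I'll use ordinary minimal medium with 2% glycerol, keep the exposure constant, and score each isolate as positive or negative against the parents.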